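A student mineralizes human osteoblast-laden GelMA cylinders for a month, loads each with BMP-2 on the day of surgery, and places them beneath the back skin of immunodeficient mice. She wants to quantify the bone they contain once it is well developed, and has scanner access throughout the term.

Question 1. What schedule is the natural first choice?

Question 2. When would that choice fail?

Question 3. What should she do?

Answer 1. Most people would scan every few weeks and harvest late, around week 10 or 11, to let bone develop.

Answer 2. It can fail when a precultured gel goes under the skin with no osteoinductive factor. Its mineral may then be visible for about three weeks and resorb after about five.

Answer 3. She should keep the late harvest. Her cylinders receive BMP-2 at surgery, which supports lasting bone formation. She can scan at baseline and at weeks 4, 8 and 11, then measure bone volume and examine sections.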